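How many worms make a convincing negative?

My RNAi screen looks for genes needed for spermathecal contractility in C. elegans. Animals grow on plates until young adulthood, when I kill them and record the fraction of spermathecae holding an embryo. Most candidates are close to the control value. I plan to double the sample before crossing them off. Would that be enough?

Best answer: Spend that effort on movies. Worms that crawl until death can have ordinary occupancy even though most of their transits would fail if they were held still. Body wall contractions may assist a weak spermatheca, in which case a bigger sample just measures the assisted outcome more precisely.

Promote anything with raised occupancy or embryo fragments. Immobilize live young adults from the rest using 0.05 µm polystyrene beads on 5% agarose. Record an early ovulation, ideally the first, at one frame per second, stopping at exit or 30 minutes. Unfinished transits count as failures.

With failure rate p, the chance that n animals show none is (1 − p)^n, so five miss a 30% defect about 17% of the time. Go to ten or more after anything odd. Compare timings and failures (Fisher's exact test) with identically mounted controls, which should almost always succeed.

Cross off only genes that pass both assays, remembering that knockdown can be partial. Nobody knows how common these misses are, and mounting itself could contribute, so call new hits "defective under immobilization."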